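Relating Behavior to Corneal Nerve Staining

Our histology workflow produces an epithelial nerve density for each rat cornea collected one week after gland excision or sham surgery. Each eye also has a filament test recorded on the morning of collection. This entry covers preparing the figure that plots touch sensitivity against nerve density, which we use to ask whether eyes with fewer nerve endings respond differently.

These recordings arise from two events, a press and a withdrawal, and either can bring a blink. Recently operated eyes may respond less to the first and more to the second, so pooling could invert your correlation.

1. Sort blinks by onset, during contact or immediately after it, to keep those responses apart.
2. Plot the percentage of applications with a contact blink against density, because it represents pressure sensitivity.
3. Plot release-only and combined percentages alongside, to see whether the slope flips. The link to nerve loss is tentative and correlational.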